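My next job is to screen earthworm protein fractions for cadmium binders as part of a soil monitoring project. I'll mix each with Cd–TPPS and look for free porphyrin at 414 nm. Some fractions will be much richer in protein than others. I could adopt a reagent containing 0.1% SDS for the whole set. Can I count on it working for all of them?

The signal appears when a binder pulls cadmium off TPPS, moving its absorbance from 432 to 414 nm. In plain buffer, protein can also shift the maximum, perhaps by holding the dye, so I might overlook a binder. That effect rests on little evidence, and for earthworms it is a risk I need to test.

No, I can't count on SDS. The reagent gives signals with Pacific oyster extract and one purified oyster protein, but different proteins and heavier loads may respond differently. It might also unfold the very site I'm after.

I'll still begin at 0.1%, which can curb the shift better than weaker SDS, with 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH at pH 8.0. Beforehand, I'll compare cadmium-free dye alone and with my richest fraction, then repeat both in SDS. With detergent, I need an unchanged 414 nm peak, a Cd–TPPS blank at 432 nm and a response to a known binder.

If all three hold, I'll screen and verify the important calls by ultrafiltration with ICP-MS, leaving out dye and detergent. If any fails, I'll use ultrafiltration with ICP-MS throughout.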